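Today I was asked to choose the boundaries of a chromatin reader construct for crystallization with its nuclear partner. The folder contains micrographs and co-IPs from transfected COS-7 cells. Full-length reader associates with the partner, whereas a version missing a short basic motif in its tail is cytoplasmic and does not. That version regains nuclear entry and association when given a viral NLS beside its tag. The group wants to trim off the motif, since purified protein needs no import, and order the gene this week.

Trimming assumes that the complex can form without this motif, and I have no lane showing association without some basic signal present. The viral NLS could be filling in for the native one in binding. That mechanism is only a proposal, and I don't know how often rescues mislead, but moving the tag farther away would not rule it out. Our trimmed protein would have neither signal, so we could spend months on a complex that never assembles.

I need to disturb the native motif while leaving import working.

First, I'll align it to the four-residue core of a classical monopartite NLS. Importin leans on the basic first, second and fourth residues, which leaves the third for me to change. If the signal proves bipartite or nonclassical, I'll have to find its import-tolerant positions before going on.

Next, I'll make two single mutants at that third position in the full-length reader, with no viral NLS. One gets alanine and the other something milder. If a nuclear paralog binds the partner poorly, I'll borrow its third residue.

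Then I'll image both, because a cytoplasmic mutant would just repeat the deletion's ambiguity. Those that stay nuclear go into a co-IP beside wild type and the deletion, with inputs checked.

If that paralog exists, I'll also rewrite its NLS as our motif and confirm that its localization holds. I'll try every candidate site, as a folded neighbor could hide any one of them. A gain would strengthen the case, but a blank wouldn't weaken it much.

If a nuclear mutant loses association, the motif stays in, together with its flanks, which may also contribute. I still won't know that it touches the partner directly. If both mutants associate, I still can't call trimming safe, because the untouched basic residues might bind. This week's order will therefore keep the motif, and any shorter version must first show binding as purified protein.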